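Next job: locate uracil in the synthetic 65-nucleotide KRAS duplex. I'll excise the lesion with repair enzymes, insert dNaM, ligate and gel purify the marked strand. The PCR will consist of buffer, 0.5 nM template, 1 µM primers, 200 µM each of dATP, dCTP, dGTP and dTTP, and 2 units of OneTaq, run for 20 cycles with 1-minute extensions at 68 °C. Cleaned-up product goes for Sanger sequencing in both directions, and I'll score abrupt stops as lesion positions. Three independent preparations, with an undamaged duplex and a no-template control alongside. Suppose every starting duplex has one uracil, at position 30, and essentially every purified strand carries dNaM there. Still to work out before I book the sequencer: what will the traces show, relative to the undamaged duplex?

The traces should read through position 30 to the end, like the undamaged duplex, with no abrupt stop to score. There may be a substitution, mixed peaks or a small deletion at that site.

The PCR contains only the four natural dNTPs, so it cannot copy dNaM as an unnatural pair. The polymerase will often stall at the marker, but whenever it gets past, it inserts a natural base or skips the position. That copy is ordinary DNA and amplifies exponentially, while stalled copies lack the second primer site and accumulate only linearly. The original marked strands, at 0.5 nM, will be a tiny share of a product reaching roughly tens to hundreds of nanomolar. All three preparations will lose the marker in the same way, so scoring stops would falsely indicate no lesion.

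Before booking the sequencer, add dNaMTP and its partner d5SICSTP to the PCR so that the pair survives amplification. Then remove them in the clean-up and sequence without them, which should give stops at the marked position from both directions.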